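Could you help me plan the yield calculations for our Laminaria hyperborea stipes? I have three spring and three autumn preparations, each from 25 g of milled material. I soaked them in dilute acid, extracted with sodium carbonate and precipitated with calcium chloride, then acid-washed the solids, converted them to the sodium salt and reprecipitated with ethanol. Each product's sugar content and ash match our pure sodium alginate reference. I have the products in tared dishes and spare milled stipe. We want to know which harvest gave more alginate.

You can calculate these yields directly from the weights.

Weight becomes misleading when the calcium precipitate of a very mild acid or alkali extract is assumed to be alginate, since much of it may be fucoidan, salts and other material. Your products are purified, and their composition matches the reference. That verification means the balance is measuring the substance you want.

1. Dry a weighed portion of spare stipe from each harvest to constant mass. Divide its final mass by its initial mass to obtain the dry matter fraction. Treat the harvests separately, since they may hold different amounts of moisture.

2. Multiply 25 g by the appropriate fraction to find the dry starting mass for each preparation.

3. Dry all six products under the same gentle conditions, such as in a vacuum oven, until successive weighings agree. Cool them in a desiccator and weigh promptly, because sodium alginate takes up water from the air.

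4. Subtract each dish's tare. Add back the dry mass of any product you removed for analysis.

5. Calculate each yield as 100 × dry product mass ÷ dry starting mass. You need no conversion from free sugars to polymer, because you have weighed the polymer itself.

6. Show the three individual yields for each harvest with their mean and standard deviation. Then give the difference between the means with a confidence interval. If each set came from one pooled powder, its spread describes the repeatability of extraction, and your conclusion applies to those two lots.

7. Report the result as purified sodium alginate, in percent of dry stipe before acid pretreatment. Include the extraction conditions and the composition data you already have.

The harvest with the higher mean gave more recoverable alginate under your procedure, provided that the difference stands clear of the scatter among preparations.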